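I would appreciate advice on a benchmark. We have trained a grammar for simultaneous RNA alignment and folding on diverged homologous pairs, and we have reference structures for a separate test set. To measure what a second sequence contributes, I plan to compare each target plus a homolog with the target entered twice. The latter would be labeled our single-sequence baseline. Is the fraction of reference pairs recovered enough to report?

Add a true baseline by training the parent single-sequence grammar on the same structures. Entering a target twice can inflate pairing, seemingly because the model associates conservation with stems. Your proposed metric would miss this, since recovery stays level while positive predictive value (correct/predicted pairs) can slip by several points, perhaps ten.

Run all three conditions, score only the target, and report both metrics. Divide recovery by positive predictive value to obtain predictions per reference pair. A rise at constant recovery reveals overcalling. Support across grammars is sparse, so let this check decide for yours.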